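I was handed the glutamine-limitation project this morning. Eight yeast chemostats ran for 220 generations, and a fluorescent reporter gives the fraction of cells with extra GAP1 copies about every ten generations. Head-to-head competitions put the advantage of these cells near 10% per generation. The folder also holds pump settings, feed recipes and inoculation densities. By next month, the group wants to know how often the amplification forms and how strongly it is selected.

I should fit an explicit chemostat simulator, with nutrient-dependent growth and random divisions, washouts and mutations from inoculation onward. Wright–Fisher is tempting, but at s near 0.1 it recovers selection while inflating the formation rate roughly three- to fivefold, with credible regions missing the truth, even at matched effective population size. The rate absorbs timing errors, so neither tidy fits nor our competitions would warn me. If I need that shortcut, I'll fit it to chemostat simulations with known parameters, then divide my rate by the estimated-to-true ratio. The factor is thinly tested, so I want our own.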